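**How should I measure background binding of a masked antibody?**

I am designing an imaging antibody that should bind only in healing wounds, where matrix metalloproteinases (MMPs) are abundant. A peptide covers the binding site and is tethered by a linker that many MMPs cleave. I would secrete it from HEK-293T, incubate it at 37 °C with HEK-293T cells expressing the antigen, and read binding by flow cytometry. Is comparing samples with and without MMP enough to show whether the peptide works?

Add two controls: the antibody with no peptide, and a masked antibody whose tether is a 3C protease linker of equal length. Your comparison assumes that nothing cuts the linker until you add enzyme. Yet HEK-293T has MMPs of its own, which can bring a similarly masked membrane glycoprotein close to full activity. Findings vary from lab to lab, and yours is a soluble protein, so find out what your cells do to it.

Give the peptide an epitope tag. Run untreated and MMP-treated antibody on a reducing western, and detect both the tag and the chain that carries it. Loss of the tag together with a slightly smaller chain indicates cutting.

Stain cells with equal amounts of each antibody, using mock supernatant as the blank. From the median fluorescence, work out leak as (undigested − mock)/(unmasked − mock). Make sure the digested antibody binds properly, as one that cannot bind at all would look perfectly masked.

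If the leak is small enough for your imaging, change nothing. If the 3C antibody also binds too much, you need a better peptide. If the MMP antibody is the only offender, the cells are the problem. Cut chains on the blot point to the secreting culture, and intact chains point to the staining incubation.

In that case, start with a range of marimastat concentrations, at both steps if you cannot tell which is responsible. This inhibitor gives partial relief, and it has to come out before your MMP treatment.

If binding is still too high, make a line without MMP-2, -11, -15, -16 and -17, the combination that clears the glycoprotein's background. Deliver Cas9 and three guides per gene by electroporation, sort single cells and sequence each target. Use that line both to secrete the antibody and to display the antigen, then repeat the staining to grade your peptide.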